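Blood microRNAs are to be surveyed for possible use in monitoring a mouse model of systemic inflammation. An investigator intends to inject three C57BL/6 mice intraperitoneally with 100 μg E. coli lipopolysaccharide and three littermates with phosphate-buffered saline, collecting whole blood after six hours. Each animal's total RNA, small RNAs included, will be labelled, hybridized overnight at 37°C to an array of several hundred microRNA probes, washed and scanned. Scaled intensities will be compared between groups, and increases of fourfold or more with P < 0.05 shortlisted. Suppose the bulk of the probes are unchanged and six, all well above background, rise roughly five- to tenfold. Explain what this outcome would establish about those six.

The first thing I would weigh is whether the screen could produce these six by itself. Testing, say, 500 probes gives about 25 chance results at P < 0.05, but you also require a large change. A fivefold rise is 2.3 log2 units. With a rough between-mouse standard deviation of 0.5 for a well-detected probe, that is over five standard errors, so six such accidents are unlikely. Scaling is anchored by the unchanged majority, and a scaling error would shift probes together.

Next, consider what the handling does. Anticoagulant carryover can inhibit labelling, extraction can favour some small RNAs, and labelling efficiency depends on sequence. However, both groups receive the same treatment, so these biases largely cancel for a given probe, and residual lipopolysaccharide has no plausible route to brightening just six spots. Hybridization at 37°C and washing may not fully separate close relatives, so if several hits share nearly identical sequences, one rising microRNA could account for them. That would affect which family member you name, but the increase would still be real.

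Finally, the saline controls for the injection, but lipopolysaccharide also changes the blood itself. By six hours, lymphocytes and platelets typically fall and the neutrophil share rises. Those shifts could contribute substantially to the signal from cell-specific microRNAs. This limits claims about induction within cells, but a whole-blood marker can be useful whichever way its abundance rises.

I would therefore read the outcome as good evidence that these six microRNAs, or very close relatives, are roughly five- to tenfold more abundant in whole-blood RNA six hours after this lipopolysaccharide dose. They are sound candidates for monitoring the model, and I would expect most or all to be confirmed by RT-qPCR in fresh mice. Their cellular source, time course, relation to severity and specificity for this stimulus remain questions for follow-up.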